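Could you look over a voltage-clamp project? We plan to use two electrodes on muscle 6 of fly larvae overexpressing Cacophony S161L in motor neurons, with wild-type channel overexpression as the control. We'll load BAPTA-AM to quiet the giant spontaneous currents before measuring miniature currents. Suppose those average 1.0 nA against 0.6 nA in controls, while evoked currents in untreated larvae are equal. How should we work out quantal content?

A quick division would show release down 40%, a deficit that would be entirely false if single quanta are unchanged. Minis in these larvae can remain enlarged after chelation abolishes the giants. They may hold several vesicles or be truly larger quanta, and clamping doesn't settle which.

Overlay your mini histograms, then try this workable but unproven check in a few larvae per genotype. Without chelator or tetrodotoxin, stimulate in 0.14 mM calcium, dropping to 0.1 mM if multiquantal responses persist, so that most stimuli fail. The first amplitude peak above the failures gives quantal size, q. Limited evidence from one genotype suggests it will be about normal. If it is indistinct, titrate to roughly 80% failures and gather about 100 successes. Assuming Poisson release, ln(trials/failures) gives quantal content at that calcium only.

With no peak, publish amplitudes and failure rates alone. With a peak near 1.0 nA, keep your ordinary ratio and investigate vesicles or receptors. With one near 0.6 nA, call the minis possibly multivesicular and try dividing your evoked currents by q.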